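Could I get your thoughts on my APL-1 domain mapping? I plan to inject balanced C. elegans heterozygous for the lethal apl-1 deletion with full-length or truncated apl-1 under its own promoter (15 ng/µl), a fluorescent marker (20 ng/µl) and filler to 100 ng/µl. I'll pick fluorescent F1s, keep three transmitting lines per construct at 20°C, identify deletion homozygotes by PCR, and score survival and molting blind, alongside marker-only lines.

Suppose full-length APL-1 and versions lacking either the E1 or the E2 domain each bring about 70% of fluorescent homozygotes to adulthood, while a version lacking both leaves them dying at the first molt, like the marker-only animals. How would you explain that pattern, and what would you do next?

Let's follow a homozygous larva from hatching. It has no working chromosomal apl-1, so as it feeds, it depends on whichever cells have kept the array. Those cells make APL-1, move it through the secretory pathway and shed its extracellular portion. Within the first day, the larva must build a new cuticle and escape the old one. With enough functional protein it gets through, and then faces the same task three more times before we count it as an adult.

Could it be getting too much? Multicopy arrays can overexpress APL-1, which can impair development and movement. To produce our pattern, though, toxicity would have to kill only the double-deletion animals, across three lines, at exactly the stage when marker-only animals die. That is unlikely when the other constructs all rescue about 70% at the same injection dose. Excess protein or mosaic array loss may account for some of the missing 30%, but neither readily explains the contrast.

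Now let's follow the protein lacking both domains. It might reach the surface with nothing useful to bind, or it might misfold and be destroyed on the way. The larva dies either way, and its fluorescent marker tells us only that the array is present. With so large a deletion, this is worth checking, although it leaves the two positive rescues intact.

We would read the pattern as redundancy: neither domain is individually essential, and either supports molting and survival within the remaining protein at array expression levels. Next we would confirm that a tagged double-deletion protein is made and exported, using heterozygotes so that we aren't measuring dying larvae. Then we would test secreted E1 alone and E2 alone for sufficiency, using single-copy versions to ask whether they are equally effective at normal dosage.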